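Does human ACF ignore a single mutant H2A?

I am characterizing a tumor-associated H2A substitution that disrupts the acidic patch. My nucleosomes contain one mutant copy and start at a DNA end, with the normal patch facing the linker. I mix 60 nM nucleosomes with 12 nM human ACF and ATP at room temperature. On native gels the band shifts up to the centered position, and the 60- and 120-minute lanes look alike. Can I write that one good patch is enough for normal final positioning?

Extend the reaction to about 90 hours, and run another with excess ACF, say 150 nM, before writing that. ISWI motors move the octamer toward its intact patch, so yours should cross the center and continue to the far end, bringing the band back down. ACF works as a dimer, so at most 12/(2 × 60), or a tenth, of your nucleosomes carry a pair at once. The second phase could take overnight to days.

Sample at 0, 1, 4, 16 and 60 minutes, then 4, 17, 48 and 90 hours, adding 15 and 30 seconds for the excess reaction. Carry wild-type and no-ATP controls throughout, and quantify centered, end-positioned and free DNA in each lane. Believe an endpoint when late samples several-fold apart in time match each other and the excess reaction. Test any stall with fresh ATP or enzyme, and identify the occupied end by histone-DNA cross-linking.

This timing rests on qualitative gels with fly ACF. Human ACF may be faster, so shorten later runs if your pilot allows.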